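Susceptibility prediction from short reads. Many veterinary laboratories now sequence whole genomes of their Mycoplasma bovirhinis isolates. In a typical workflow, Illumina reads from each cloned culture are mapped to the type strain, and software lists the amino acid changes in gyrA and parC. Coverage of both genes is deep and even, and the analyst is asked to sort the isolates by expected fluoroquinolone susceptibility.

Mapping reports only on genes represented in the reference. Most Japanese isolates examined also or instead carry parC′, a homolog whose protein is about three-quarters identical to ParC. Its reads tend to go unmapped or be filtered out, while ordinary parC reads supply a convincing wild-type call. Because the relevant Ser80 substitution often lies only in ParC′, around half the mutants may be overlooked, however deep the coverage.

Assemble each genome de novo and search it with the ParC protein, using tblastn with genetic code 4. Retain divergent hits and assign each to GyrA, ParC or ParC′. Align these separately and read the positions in Escherichia coli numbering. A GyrA Ser83 substitution together with a Ser80 substitution in either homolog predicts low susceptibility. Predict higher susceptibility only if all ParC homologs present are wild type, and test other combinations phenotypically. An assembly with neither homolog gives no valid result.

The contribution of parC′ is inferred from association, so compare some predictions with measured minimum inhibitory concentrations, particularly those resting on that gene.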